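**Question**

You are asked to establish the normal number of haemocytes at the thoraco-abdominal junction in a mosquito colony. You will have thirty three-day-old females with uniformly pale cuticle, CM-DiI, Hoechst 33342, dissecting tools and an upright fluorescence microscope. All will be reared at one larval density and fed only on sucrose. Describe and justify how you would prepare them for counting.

**Model answer**

Variation in age or feeding could blur a baseline, but these females are matched for both.

The difficulty is that exposing this site means breaking the tissue next to it. When broken tissue accepts a stain that it would otherwise exclude, opening a specimen can make its cells harder to see, because they no longer stand out from their surroundings.

At the junction, dissection ruptures flight muscle, which incorporates CM-DiI and masks adjacent haemocytes. The familiar body-wall mount would set the colony's baseline too low.

I would therefore count in intact mosquitoes. I would inject about 75 µM CM-DiI with 0.75 mM Hoechst in PBS through a small puncture away from the junction, and keep them alive for 20 minutes at 27°C. After cold anaesthesia, I would secure each one dorsal side up, moving the wings aside without squeezing the thorax. I would then focus through the cuticle and count within fixed landmarks, confirming nuclei where visible. Some deep cells may still be missed, but I would not bisect the thorax, detach the abdomen or pick away muscle to reach them.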